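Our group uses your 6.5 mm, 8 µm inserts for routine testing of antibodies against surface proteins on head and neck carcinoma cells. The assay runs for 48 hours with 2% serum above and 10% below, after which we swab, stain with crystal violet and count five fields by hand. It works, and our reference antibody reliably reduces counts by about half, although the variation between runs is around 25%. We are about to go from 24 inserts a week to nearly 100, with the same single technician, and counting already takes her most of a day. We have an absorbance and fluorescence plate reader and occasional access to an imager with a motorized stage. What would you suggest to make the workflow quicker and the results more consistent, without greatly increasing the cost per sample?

I would keep the assay and replace hand counting with crystal violet elution, which costs almost nothing and should read 100 inserts in an hour or two. Stain with 0.1% crystal violet for 20 minutes, rinse until the water runs clear, swab thoroughly and air dry. Shake each insert for 10 to 15 minutes in a well containing 300 µL of 10% acetic acid, then read 100 µL in a 96-well plate at 590 nm. Subtract cell-free stained blanks, and glance at each membrane before eluting, since cells left on top will add signal.

Measuring the whole membrane removes field selection error. To validate the change, count and then elute the same inserts for two or three runs, checking that the methods agree and your reference antibody still gives about 50% inhibition. A multichannel pipette and preloaded plates of fixative and stain will save more time.

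During validation, and for each new hit, check the lower wells too. Over 48 hours with serum on top, cells can cross and then drop off, so an antibody that weakens attachment can look like a migration blocker. If there are more than a few, pellet and count viable floating cells, stain and elute the floor with the same volumes, and report both beside the membrane result.

Variation between runs usually comes mostly from the cells and serum. Reserve one serum lot, use a narrow passage range from a single frozen bank, and harvest at 70 to 80% confluence. Keep detachment brief and consistent, as trypsin can cleave your target proteins, and remix the suspension every few inserts. Run triplicates, express results relative to the same day's isotype control, and include the reference antibody as a pass or fail check. Two staggered batches of about 50 will be easier to time than one of 100. Because 48 hours allows growth, check hits in a parallel viability plate.

If elution gives too little signal above the blank, stain with DAPI, tile the membranes on the imager and count nuclei automatically. Fixed inserts keep for a week or so in PBS, cold and dark, which suits occasional access. If swabbing becomes the bottleneck, release the underside cells into dissociation solution containing calcein AM and read fluorescence at about 485/520 nm. This costs somewhat more but eliminates swabbing and fixation.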